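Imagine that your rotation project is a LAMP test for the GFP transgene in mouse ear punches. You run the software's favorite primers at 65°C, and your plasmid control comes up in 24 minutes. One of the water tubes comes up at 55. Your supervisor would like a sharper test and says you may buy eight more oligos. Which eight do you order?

I would buy four FIPs and four BIPs, in progressively shorter pairs. Look at the 5′ end of each inner primer. That's the stem segment, F1c or B1c, and your software made it about 21 bases so it would melt near 65°C. Try only 20 or 22 and you may never see the best assay.

Instead, take bases off both 5′ ends until the stems are about 17, 15 or 16, 14, and 12 long. You want stem melting temperatures near 57, 52, 47 and 40°C. Change nothing else.

How can those work at 65? Probably because a stem's partner is tethered to it, whereas your calculator assumes two separate strands. There is a floor, though. At around ten bases, expect things to slow down.

Give every pair 90 minutes, with replicate positives and water controls. Judge each by its worst water tube, and let speed decide among the cleanest. You can't pick the winning length beforehand, since it depends on the set. The evidence for these numbers is also narrow, so confirm yours with about twenty negatives and dilutions in ear lysate.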